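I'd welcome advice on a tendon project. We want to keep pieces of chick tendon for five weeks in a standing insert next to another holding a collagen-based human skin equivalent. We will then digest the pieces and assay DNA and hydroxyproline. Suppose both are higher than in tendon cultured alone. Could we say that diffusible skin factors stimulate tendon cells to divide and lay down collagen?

You would first have to show that the added material is the tendon's. Nematode larvae cultured for weeks beside such skin models can become covered with cells and matrix despite having their own insert. Results vary among labs and may not carry over to tendon, so check your arrangement. Both your assays would count anything that arrived.

Why would cells turn up there? Fibroblast migration from the skin model is the likely explanation, although cells could be introduced during handling or with the specimen. You needn't settle that, because the plan is the same either way.

Stably tag the skin's cells with a marker the tendon lacks. Culture tendon beside the tagged tissue and, in different wells, beside cell-free gel, with matching handling for five weeks. Image before digesting. Tagged cells on the tendon mean the compartments did not stay separate. If so, try filtered skin medium on tendon housed alone, accepting the loss of reciprocal signals and perhaps of fragile factors.

Call any increase a co-culture effect for now, and reserve the stronger claim for cultures with verified separation.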